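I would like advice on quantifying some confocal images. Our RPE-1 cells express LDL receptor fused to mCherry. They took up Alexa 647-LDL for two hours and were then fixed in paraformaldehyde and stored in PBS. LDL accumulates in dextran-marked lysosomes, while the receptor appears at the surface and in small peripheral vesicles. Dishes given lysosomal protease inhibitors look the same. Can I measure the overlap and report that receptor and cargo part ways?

Yes, go ahead with the images you have. A missing lysosomal signal can mislead when the tag is acid-sensitive, as EGFP is, because it may stay dark even in fixed cells until they are permeabilized. Your tag is mCherry, which remains fluorescent at lysosomal pH, so you have no need for an extra permeabilized series.

Outline lysosomes in the dextran channel, using one threshold rule throughout. Subtract local background from the receptor and LDL channels, and check autofluorescence and bleed-through with untransfected and single-label cells. For each cell and channel, divide the signal within the lysosomal outlines by the whole-cell signal. Summarize those fractions by independent experiment, and show the inhibitor-treated dishes alongside the others.

A high LDL fraction with receptor near background supports separation before the lysosome. The unchanged pattern with inhibitors also argues against rapid digestion of the tag. Report that receptor-mCherry was not detected in lysosomes of fixed, unpermeabilized cells at two hours, and that its distribution is consistent with recycling.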